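Mapping the histone H3.3 is supposed to reveal where DNA's packaging is replaced fastest. At some edges of repressed chromatin in fly cells, it instead peaks where replacement is comparatively slow, possibly because it stays longer there.

Staining for the immune receptor CD16a is supposed to show that a drug prevents its shedding. This works in mouse blood, but staining within tumours can decline, probably through altered synthesis and internalisation.

Both readouts mix gain with loss.

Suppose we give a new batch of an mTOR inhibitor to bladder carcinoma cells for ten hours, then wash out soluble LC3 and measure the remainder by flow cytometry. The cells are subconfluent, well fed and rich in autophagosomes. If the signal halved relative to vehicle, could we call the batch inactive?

Again, one pool is standing in for a process.

| Pool | Gain | Loss |
|---|---|---|
| H3.3 | Deposition | Replacement |
| CD16a | Synthesis | Shedding, internalisation |
| Bound LC3 | Autophagosome formation | Lysosomal digestion |

Faster digestion could halve the signal and get a working batch rejected.

We could not call it inactive. With high basal flux, active inhibitor can lower puncta and LC3-II within hours by accelerating clearance. That is known from renal cells and only suspected here, since reduced formation could look identical. Establish the direction with a trusted batch in three runs before setting limits. Test both batches and vehicle with and without chloroquine. Accept a decrease only if it matches the reference, phospho-S6 is lost with drug alone, and chloroquine prevents the decrease.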